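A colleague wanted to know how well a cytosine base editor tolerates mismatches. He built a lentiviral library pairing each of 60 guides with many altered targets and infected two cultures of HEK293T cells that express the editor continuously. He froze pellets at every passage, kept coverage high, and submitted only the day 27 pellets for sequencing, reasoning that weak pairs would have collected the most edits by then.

The earlier pellets need sequencing too. Although edits persist, cells with little editor activity may outgrow edited ones, so by day 27 editing can be lower and less reproducible despite high coverage. He should plot mean editing at positions 4–8 and replicate agreement by day, then choose consecutive, mutually consistent harvests near the peak. Days 10–17 are the first candidates, though that guidance comes from one cell line. Within each culture, he should divide summed edited reads by summed total reads across those harvests, including day 27 only if editing and agreement have held.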